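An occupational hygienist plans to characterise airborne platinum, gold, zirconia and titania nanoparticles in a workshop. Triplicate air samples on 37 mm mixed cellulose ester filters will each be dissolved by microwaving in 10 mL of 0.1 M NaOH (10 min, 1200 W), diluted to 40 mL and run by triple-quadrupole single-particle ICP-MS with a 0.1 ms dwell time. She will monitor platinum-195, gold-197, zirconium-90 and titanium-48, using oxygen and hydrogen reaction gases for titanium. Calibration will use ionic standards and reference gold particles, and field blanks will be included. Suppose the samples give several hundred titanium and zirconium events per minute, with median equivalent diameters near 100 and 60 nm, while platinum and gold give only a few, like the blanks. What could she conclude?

It helps to follow a particle through the preparation. It sits dry on the filter, spends minutes in hot dilute alkali as the membrane breaks down, and then waits in roughly 0.025 M NaOH. Gold, platinum, zirconia and titania all resist these conditions, and substantial attack on the oxides would need much harsher treatment. Particles this small settle negligibly over minutes, although agglomerates may loosen or form, so the measured size needn't be the size that was airborne.

The particle then enters the plasma alongside dissolved filter material, which could raise the background and hide small events. That material is mostly carbon, nitrogen and oxygen, however, and contributes very little at masses 195 and 197. The short dwell time keeps background per reading low, and the reaction gases address interferences at titanium-48, including calcium. Sodium may reduce sensitivity somewhat, but diameter follows the cube root of signal, so even 20% suppression makes only a 7% error. Hiding a 30 nm gold particle when the limit is ordinarily around 15 nm would take roughly an eightfold deterioration, which is unlikely. Nor would a steady background produce hundreds of discrete events in samples but only a few in blanks.

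She can conclude that the sampled air contained titanium- and zirconium-bearing particles, consistent with titania and zirconia, with median mass-equivalent diameters near 100 and 60 nm among those detected, assuming those compositions. Platinum and gold particles were not detected above the blanks. She should report that with the size and number detection limits, since very small or very scarce particles would go unseen.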